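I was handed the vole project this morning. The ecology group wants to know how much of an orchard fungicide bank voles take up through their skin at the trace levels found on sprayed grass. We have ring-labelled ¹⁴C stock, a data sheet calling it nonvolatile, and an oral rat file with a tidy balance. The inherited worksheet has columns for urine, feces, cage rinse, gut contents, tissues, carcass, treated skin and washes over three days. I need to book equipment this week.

I see no column for breath. If voles oxidize the labelled carbon to CO₂, absorbed material disappears and I report too little uptake.

Can I lean on the rat file? No, because even mice can exhale a ring label that rats barely do, perhaps a quarter of what they absorb from a small skin dose. That figure is shaky, and I can't transfer it to voles. A vole gavage pilot wouldn't settle things either, since oral results don't cap dermal losses.

So I'll book sealed, flow-through glass chambers, one per vole, and fit grooming guards. Each outlet needs two isopropanol traps, then two of 1 N NaOH, on ice. I'll change them at 4, 8, 12, 24, 48 and 72 hours, counting each to catch breakthrough. The lowest dose must be included.

My absorbed total will be excreta, rinse, gut contents, tissues and carcass, plus CO₂ and exhaled volatiles. Washed treated skin stays separate. I want 90–110% recovery with a gap that is small relative to uptake, and I'll verify any NaOH counts by barium carbonate precipitation.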